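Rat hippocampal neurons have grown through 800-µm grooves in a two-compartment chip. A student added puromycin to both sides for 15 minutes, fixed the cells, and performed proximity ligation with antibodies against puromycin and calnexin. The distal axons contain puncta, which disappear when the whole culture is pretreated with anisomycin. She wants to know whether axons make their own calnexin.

Start from what produces a punctum: a chain is tagged, leaves its ribosome, and is detected wherever it lies at fixation. With both sides labelled,

axonal signal = local synthesis + somatic contribution + background.

Global inhibition removes the first two terms together, so it cannot separate them. Nor does distance eliminate the second. Covering 800 µm in 900 seconds takes about 0.9 µm/s, which fast transport can manage.

To remove that term, keep cell bodies unlabelled. Give puromycin only to axons, holding their compartment at lower volume to oppose leakage, and fix immediately. Confirm that cell bodies are virtually blank. Puncta per tubulin-positive area then give

A = local synthesis + B,

where B comes from axons pretreated with inhibitor before the same pulse.

Now reverse the labelling and volumes in sister chips. With somatic labelling confirmed, axons at matched distances give

S = crossover + B.

Hence (S − B)/(A − B) roughly compares crossover with local synthesis. Measure it for calnexin, since evidence across proteins is thin. A contains no somatic term, so never subtract S. Local synthesis is supported if A exceeds B across independent cultures, and more strongly if it also exceeds S.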